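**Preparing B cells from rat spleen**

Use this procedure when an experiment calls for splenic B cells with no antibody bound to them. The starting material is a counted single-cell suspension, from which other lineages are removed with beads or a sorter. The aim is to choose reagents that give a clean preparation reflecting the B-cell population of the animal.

1. **Keep CD4 out of both the cocktail and the dump channel.** Mouse protocols often include it, but most rat marginal zone (MZ) B cells are CD4-positive, nearly half at around T-cell brightness. Expect it to remove roughly half or more of them while leaving follicular cells.
2. **Deplete through CD3 or TCRαβ, plus CD11b/c.** These cover T cells and myeloid cells without relying on CD4.
3. **Screen every depletion antibody on unseparated cells first.** Reject any that binds MZ or follicular cells, since binding puts them at risk of removal.
4. **Define MZ cells as CD45RA-positive and HIS57-bright, or IgM-high and IgD-low.** Bright CD1d also picks up macrophages and dendritic cells.
5. **Sort on positive B-cell markers if further cleanup is essential.** This excludes leftover lineages, although it labels the product.
6. **Record absolute output divided by input for each subset.** Overall purity hides selective loss, whereas MZ recovery well below follicular recovery reveals it. The estimate in step 1 rests on staining alone, so rely on your own counts.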